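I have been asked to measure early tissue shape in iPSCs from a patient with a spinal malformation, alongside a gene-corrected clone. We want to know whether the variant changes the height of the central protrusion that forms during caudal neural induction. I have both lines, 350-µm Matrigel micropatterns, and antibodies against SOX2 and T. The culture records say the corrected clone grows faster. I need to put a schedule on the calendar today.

I should induce each line while most of its islands are at least about half covered and still have exposed matrix. Full islands mostly turn into domes. If I waited for the slower clone to catch up, the faster one might fill its circles, and I could mistake the resulting shape difference for an effect of genotype.

I will seed aggregates, feed the following morning, and look that afternoon. For each island, coverage is the area occupied by cells divided by the island's area. If either clone has already filled its circles, I will reseed it with fewer cells.

The density effect is largely qualitative and rests mainly on one line, and the ideal coverage is unsettled. My first run will therefore include roughly 50%, 70%, 90% and full coverage for both clones. Protrusion frequency and height on day three will guide my choice. I will then match coverage between genotypes, since more cells tend to give longer protrusions even below confluence.

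Induction takes three days in 10 µM SB431542 and 3 µM CHIR99021, with fresh medium daily. The center and edge should segregate on day two, and upward growth should follow during day three.

I will measure shape in confocal side views, counting a localized rise from a flat base as a protrusion and a colony-wide bulge as a dome. Staining gets its own column in my records. Domes usually have central SOX2 and peripheral T too, so matching markers would not show that both clones started at a suitable density. Domes with correct markers call for earlier induction or lighter seeding. Wide doughnuts call for checking the diameter, as they are expected on 500–700 µm islands.

If we also want organoids, I will gently free the protruding colonies without enzymes and grow them singly in low-attachment wells with 20 ng/mL bFGF for six days.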